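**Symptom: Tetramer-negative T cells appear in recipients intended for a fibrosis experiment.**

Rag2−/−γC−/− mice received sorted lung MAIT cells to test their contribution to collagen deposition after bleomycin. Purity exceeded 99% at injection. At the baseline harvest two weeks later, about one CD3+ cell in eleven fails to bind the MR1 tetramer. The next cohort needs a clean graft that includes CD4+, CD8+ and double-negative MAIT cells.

**Cause:** This pattern arises when the few conventional T cells that pass through the sorter multiply in a host lacking lymphocytes. Sorting alone does not prevent it.

**Remedy:** After transferring 10^5 cells, inject anti-CD4 and anti-CD8 intraperitoneally, at 0.1 mg each, on day 2 and on day 5 or 6. Give no further doses, and hold bleomycin until at least day 14.

Do not withhold treatment to protect the CD4+ and CD8+ MAIT cells. Although they bear the targets, the graft settles at nearly its usual frequency with all three subsets in roughly normal proportions. Conventional T cells fall below detection.

**Verification:** Subset preservation has only limited support and no established mechanism, so pilot the course alongside untreated recipients. Confirm that tetramer-negative T cells vanish, and compare absolute MAIT counts, since percentages rise simply through contaminant removal. Check subsets against the input, excluding masking by leftover antibody if a stain disappears. Add mice given antibody without cells to control for effects on collagen.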